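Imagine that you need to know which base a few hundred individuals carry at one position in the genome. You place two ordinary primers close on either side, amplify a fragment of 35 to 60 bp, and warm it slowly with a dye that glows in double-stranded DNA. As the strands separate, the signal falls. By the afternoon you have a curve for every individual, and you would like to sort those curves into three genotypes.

Before you sort them, consider how much of that fragment is primer. Nearly all of it is, so an unknown neighbouring variant will usually lie beneath one. You might forgive a mismatch at the 5' end, since extension still works. But the primer must first anneal to the original chromosome. If it binds less well, that allele starts late and stays behind.

You recognise heterozygotes by their early-melting heteroduplexes. With one allele at fraction p, these make up 2p(1-p) of the product. In theory, that is 50% at balance and 32% at 80:20. As the shoulder fades, the curve approaches the homozygote of the perfectly matched allele, and you may miscall it.

So, first, align sequences from your population and keep the entire length of both primers off known variants. Have spare markers ready.

Second, screen about two dozen diverse individuals, viewing normalised and derivative curves.

Third, count the shapes. Expect up to two homozygote curves, typically 0.6 to 2 °C apart, though they may overlap for A/T or G/C SNPs. Expect just one heterozygote shape. A second is your most important warning.

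Fourth, repeat odd samples to rule out loading errors, and withhold calls that stay odd.

Fifth, sequence about 500 bp centred on the SNP from an odd heterozygote, a normal one and a homozygote, and compare both binding sites with your primers. Use outside primers, because the originals overwrite the evidence.

Sixth, if a binding site varies, abandon the assay. For an indispensable marker, genotype by sequencing, or relocate the primer and validate afresh.

Seventh, check surviving assays with replicates and sequence members of every group, including apparent homozygotes, which could conceal total dropout. Do this again in each new population.

The evidence for the 5' effect is modest, and the unequal amplification is inferred. Not every such mismatch will matter, which is why you check your own assay.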